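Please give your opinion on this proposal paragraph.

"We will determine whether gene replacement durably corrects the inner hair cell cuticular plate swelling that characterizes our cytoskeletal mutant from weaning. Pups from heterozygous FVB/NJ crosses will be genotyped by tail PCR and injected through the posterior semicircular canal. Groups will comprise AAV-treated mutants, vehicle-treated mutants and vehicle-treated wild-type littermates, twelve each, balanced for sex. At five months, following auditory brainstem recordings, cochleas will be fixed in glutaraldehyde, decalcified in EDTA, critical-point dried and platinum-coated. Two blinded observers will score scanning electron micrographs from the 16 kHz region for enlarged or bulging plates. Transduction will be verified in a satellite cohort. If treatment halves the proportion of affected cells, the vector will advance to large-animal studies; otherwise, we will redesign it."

The sentence carrying the most weight is the last one, because it assumes that the proportion of abnormal plates at five months reflects only uncorrected disease. Several parts of the design support that. Vehicle injections match the surgical insult, littermates match the background, and a fixed frequency region limits variation along the cochlea. The retinal degeneration of FVB/NJ mice should not affect these measurements, and the satellite cohort will help identify failed delivery.

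However, the phenotype was defined from weaning and will be scored months later. By then, plates may enlarge or bulge for reasons related to age or strain, and good brainstem thresholds would not exclude that. Critical-point drying can add surface distortion too. I cannot say how common such changes will be in your colony, but a shared background does not drop out of a ratio. Purely as an illustration, if 70 percent of untreated mutant cells and 40 percent of wild-type cells were scored as affected, even perfect rescue would fail your criterion. You have the right control group, but the decision rule does not use it.

The denominator may also differ between groups. Only surviving cells have plates to score. If swollen cells die in untreated mutants, the remainder will look deceptively healthy and benefit will be understated. Conversely, if the vector kills the sickest cells, toxicity could resemble correction. Brainstem thresholds are a weak safeguard, since they can tolerate considerable inner hair cell loss.

I would keep the experiment and make two changes to the analysis. Define success as halving the excess of affected cells over the age-matched wild-type littermates, treating the result as inconclusive if untreated mutants and wild types no longer separate clearly. Also, score every inner hair cell position along a fixed length, counting missing or scarred positions as affected. I am unsure how large either bias will be, but fairly confident that these changes reduce the risk of misjudging the vector, and neither requires more animals.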